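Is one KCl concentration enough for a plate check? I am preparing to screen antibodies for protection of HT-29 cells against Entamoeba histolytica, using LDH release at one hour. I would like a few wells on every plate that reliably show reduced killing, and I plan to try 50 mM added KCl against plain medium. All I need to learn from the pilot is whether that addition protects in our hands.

Compare 50 mM KCl directly with no addition on the same plate, using the same amoeba suspension. That single dose answers your question.

More doses are needed when someone wants to show that protection is selective for potassium and finds that sodium or choline chloride also protects, as both can at 50 mM. You only need wells with reliably reduced killing, and KCl would serve that purpose even if other salts worked equally well.

Add the KCl just before the amoebae, keeping final volumes equal. For both media, include cells without amoebae and cells lysed with detergent, so that you can spot salt toxicity or a suppressed LDH signal. At 60 minutes, subtract the matching amoeba-free reading from both the challenged and detergent readings, and divide the first difference by the second. Set the plain-medium value to 100%, and repeat with a few independent amoeba cultures.

If KCl consistently lowers killing without disturbing the background or detergent readings, adopt it as your plate check and start the screen.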